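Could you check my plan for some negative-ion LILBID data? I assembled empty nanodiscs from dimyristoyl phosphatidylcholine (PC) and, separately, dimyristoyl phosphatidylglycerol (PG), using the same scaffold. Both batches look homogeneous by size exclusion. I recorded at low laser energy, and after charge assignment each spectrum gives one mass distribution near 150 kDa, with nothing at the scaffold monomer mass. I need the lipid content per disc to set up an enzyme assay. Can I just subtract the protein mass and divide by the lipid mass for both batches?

Yes, that calculation suits both batches. Lipid identity complicates matters when a stronger laser pulse breaks discs apart and you count what remains on single scaffolds. Under those conditions dimyristoyl PG leaves markedly fewer lipids than PC, despite its charge and hydrogen bonding, and the count does not tell you what the original disc held. Your spectra show whole discs and no released monomers, so that selective loss during breakup is not at issue.

Take the centroid of each distribution on the mass scale and calculate lipids per disc = (disc mass − 2 × scaffold mass) / lipid mass. Use about 678 Da for dimyristoyl PC and 667 Da for dimyristoyl PG, and include any tag in the scaffold mass. Apply no retention correction to either batch.

Report rounded values, because residual water and counterions can add some mass, and repeat the acquisition to see how stable the centroid is. Then multiply lipids per disc by the molar disc concentration, which is half the scaffold concentration, to obtain the lipid concentration for your assay.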